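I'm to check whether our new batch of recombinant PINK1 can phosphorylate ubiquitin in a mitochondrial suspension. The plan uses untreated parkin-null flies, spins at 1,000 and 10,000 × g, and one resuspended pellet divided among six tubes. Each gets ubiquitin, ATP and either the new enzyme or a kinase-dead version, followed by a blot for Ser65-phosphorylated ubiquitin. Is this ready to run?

The flies' own kinase could contribute signal, but the kinase-dead tubes account for that.

What catches my eye is the selective recovery, since a preparation that loses unusual particles misrepresents its source. In parkin nulls, the swollen mitochondria carrying the basal mark probably go astray during these spins. If I wanted to know how much the animals accumulate, I'd need whole-fly detergent lysate.

But my comparison begins after the pellet is made. Whatever is lost will be missing equally from all six tubes, and I'm supplying the substrate. The loss cannot create a difference between active and dead enzyme.

I'll run it as written, mixing the suspension, dividing it evenly and looking for signal above the kinase-dead controls.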